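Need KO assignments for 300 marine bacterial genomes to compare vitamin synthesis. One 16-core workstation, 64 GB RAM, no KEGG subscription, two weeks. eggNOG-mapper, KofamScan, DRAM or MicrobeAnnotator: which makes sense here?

I'd use KofamScan. It's free, assigns KOs using family-specific score thresholds, and fits comfortably on your workstation.

Call proteins with Prodigal, then run four genomes at a time with four CPUs each, using prokaryote.hal and a separate temporary directory for every job. Expect days rather than weeks, but time the first batch. If you only need vitamins, a custom .hal file listing the relevant profiles should cut that to hours. Save the detail-tsv output, since hits below threshold often explain isolated gaps. Provisionally rescue an unannotated protein if all its hits against prokaryote.hal with e-values at most 1e-5 and scores at least half the threshold name one KO.

Score pathways against the KEGG module definitions, which are free to view, allowing for alternative routes. For B12, separate ring synthesis from salvage, and for B1, score the thiazole and pyrimidine branches separately, since many marine bacteria need only a precursor. Include transporters and metE/metH to help distinguish producers from users. Run CheckM2 too, so incomplete genomes don't masquerade as auxotrophs.

Of the others, eggNOG-mapper is the best second opinion on missing steps, as it picks up more divergent proteins at some cost in specificity. MicrobeAnnotator in light mode gives ready-made module tables and heatmaps, but accepts any hit to profiles lacking a threshold, which inflates completeness. Unless your version fixes this, remove those KOs (check ko_list), recalculate, and mark steps that depend on them as unassessed. DRAM makes more sense for broad carbon and energy metabolism, and its database setup isn't worth the trouble here.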